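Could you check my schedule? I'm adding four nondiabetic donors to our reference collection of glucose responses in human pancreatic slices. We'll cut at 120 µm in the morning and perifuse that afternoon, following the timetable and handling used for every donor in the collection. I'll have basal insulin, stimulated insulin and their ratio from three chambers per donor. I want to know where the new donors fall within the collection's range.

Your schedule is right for this question. Timing causes trouble when freshly cut human slices serve as the baseline for cultured ones. The stimulation index is lower on the day of cutting than after 24 hours of rest, so that comparison makes the cultures look better preserved than a rested baseline would.

Every donor in your comparison, however, is measured on the afternoon of slicing. Resting only the new slices would shift their index and introduce a handling difference that you could mistake for a donor difference.

1. Keep the interval between cutting and perifusion the same as in the collection.
2. Match its washout, glucose steps, flow rate and insulin assay.
3. Divide stimulated by basal release for each chamber, using the established time windows, and average the chambers within each donor.
4. Plot each new donor against the reference range, showing absolute basal and stimulated insulin as well as the index.

Describe the values as same-day measurements, and go ahead with the afternoon runs.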